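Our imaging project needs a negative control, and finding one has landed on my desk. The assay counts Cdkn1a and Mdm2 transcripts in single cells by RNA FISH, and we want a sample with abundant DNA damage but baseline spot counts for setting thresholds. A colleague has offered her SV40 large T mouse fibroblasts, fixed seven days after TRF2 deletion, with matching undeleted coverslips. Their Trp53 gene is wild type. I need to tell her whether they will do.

These coverslips may well be bright with spots. Large T holds p53 down well enough for immortalization, but the protein is still there, and a week of unprotected telomeres is a powerful stimulus. I expect more Cdkn1a and probably more Mdm2. If I called that baseline, I would set the threshold too high and score real responses as negative throughout the project.

So I will request a genetically p53-null line for the control, and validate even that, since Cdkn1a has other activators.

Her cells could instead become a positive control. Little evidence exists on how large the induction is, so I will ask for RNA from both conditions and run quantitative PCR for Cdkn1a, Mdm2 and Gdf15. A joint rise would support pathway activity, without proving p53 dependence. I also need blots showing that TRF2 and RAP1 fell, and a colony assay for escapers. If I later see patches of small, dim, dividing cells, I will check whether they kept TRF2 before crediting large T with silencing them.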